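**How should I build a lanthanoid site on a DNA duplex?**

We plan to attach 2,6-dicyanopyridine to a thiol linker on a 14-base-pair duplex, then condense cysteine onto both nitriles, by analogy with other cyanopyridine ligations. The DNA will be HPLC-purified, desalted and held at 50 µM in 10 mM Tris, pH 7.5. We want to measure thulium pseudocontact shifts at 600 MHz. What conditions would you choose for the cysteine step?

**Best answer**

You would be carrying a familiar reaction over to partners that both bear charges. Rates often travel badly in that case, because like charges can keep reactants apart, especially when few other ions are around to screen them. Matching the pH and the reacting groups doesn't guarantee a similar speed.

Here, cysteine has to bring its carboxylate close to a phosphate backbone in almost salt-free solution. I suspect that the millimolar cysteine suggested by related ligations would leave your site unfinished, and you might blame the missing shifts on a floppy linker.

On protein, this condensation is salt-dependent and far slower than its relatives. Overnight, 10 mM cysteine converts neither nitrile without salt, and only one with 300 mM NaCl. Getting both within an hour takes concentrated cysteine as well. Screening is an untested explanation, and the salt evidence comes from one small protein, so DNA needs its own check.

Start with a small portion under the protein conditions: 0.5 M cysteine, 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5, for 30 minutes at 25 °C. Complete conversion should add 208 Da to the conjugate. If you find only 104 Da, run time courses at several salt and cysteine concentrations, and scale up once both nitriles have reacted.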